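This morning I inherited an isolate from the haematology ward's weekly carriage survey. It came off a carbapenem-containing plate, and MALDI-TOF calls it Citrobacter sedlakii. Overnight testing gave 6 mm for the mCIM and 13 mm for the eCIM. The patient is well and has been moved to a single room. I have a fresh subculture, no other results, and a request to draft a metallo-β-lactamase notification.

I don't yet know that this organism is even resistant, since growth on a screening plate cannot tell me. Its native serine enzyme, SED-1, might drain a meropenem disk at roughly 500 times the usual MIC inoculum. The extra 7 mm could then reflect EDTA and meropenem stalling the cells. Little evidence backs that mechanism, and the species can acquire real metallo-β-lactamases (MBLs), so I need to test both possibilities.

My draft will give the zones and say that carbapenemase production and class await confirmation. I'll order carbapenem and ceftazidime-avibactam MICs and a carbapenemase PCR today. Resistance plus an MBL gene would justify the notification.

Low MICs and a blank PCR would not close the case, even with ceftazidime-avibactam susceptibility, because IMP-27 can hide behind that profile. I'll therefore set up another mCIM using imipenem with and without relebactam, next to serine and MBL control strains. Recovery resembling the serine control would favour a serine enzyme, and anything ambiguous goes for sequencing. The patient stays on precautions until that work is done.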